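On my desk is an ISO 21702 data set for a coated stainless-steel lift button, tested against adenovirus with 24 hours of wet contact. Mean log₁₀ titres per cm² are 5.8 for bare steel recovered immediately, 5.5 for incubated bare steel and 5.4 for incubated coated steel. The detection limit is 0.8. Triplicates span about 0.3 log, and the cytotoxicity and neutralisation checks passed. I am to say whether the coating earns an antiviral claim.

A small reduction on metal can mislead when the bare metal has already removed much of the virus. The coating is then being compared with another active surface. I would see that as a loss on the uncoated pieces well beyond about one log, or as titres close to the detection limit, and I would repeat with time-matched plastic dishes.

Here the bare steel went from 5.8 to 5.5. That 0.3 log covers natural decay and any effect of the metal together, so the steel can't be doing much. There were also 4.7 log of measurable range left in which the coating could have shown itself.

I'll use the ordinary calculation, with no extra run. Uncoated minus coated is 5.5 − 5.4 = 0.1 log, which is within the replicate scatter. After completing the routine validity entries, including minimum control recovery, I'll write that these data do not support an antiviral claim. My conclusion will be limited to adenovirus on this steel under 24 hours of wet contact.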